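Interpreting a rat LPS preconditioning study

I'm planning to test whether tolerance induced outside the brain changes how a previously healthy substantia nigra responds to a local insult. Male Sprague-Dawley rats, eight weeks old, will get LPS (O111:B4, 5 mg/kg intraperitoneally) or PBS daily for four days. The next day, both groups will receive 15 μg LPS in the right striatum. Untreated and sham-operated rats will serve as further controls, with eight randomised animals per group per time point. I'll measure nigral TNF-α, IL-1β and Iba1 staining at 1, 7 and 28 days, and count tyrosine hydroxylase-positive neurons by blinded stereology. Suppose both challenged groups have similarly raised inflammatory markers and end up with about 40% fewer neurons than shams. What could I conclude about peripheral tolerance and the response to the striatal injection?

Your interpretation depends on the pretreatment inducing peripheral tolerance while leaving the nigra healthy. However, 5 mg/kg LPS is a severe systemic challenge, roughly tens of times the dose needed for fever. Although little LPS enters the brain, circulating cytokines and endothelial signalling activate microglia, including those in the nigra. After four daily doses, that activation is unlikely to have resolved within one day.

The groups therefore probably differ before surgery. Similar endpoints could mean that tolerance had no effect, or that its protection was offset by microglial priming or injury from the pretreatment. Untreated and sham rats cannot separate these possibilities because neither receives systemic LPS.

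Add an LPS-pretreated group given intrastriatal vehicle, sample the nigra on the day of surgery, and confirm tolerance through a blunted blood cytokine response to rechallenge. A much lower pretreatment dose would better suit your question.

You could conclude that this regimen gave no detectable net protection, but not that peripheral tolerance leaves a healthy nigra's response unchanged.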